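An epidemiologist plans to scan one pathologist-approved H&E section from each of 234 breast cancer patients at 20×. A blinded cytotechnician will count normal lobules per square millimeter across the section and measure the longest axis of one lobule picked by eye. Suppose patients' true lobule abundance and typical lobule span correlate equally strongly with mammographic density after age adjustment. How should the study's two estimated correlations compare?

If I imagine this study wrongly concluding that lobule number tracks mammographic density while lobule size doesn't, I need a cause that slide approval and blinding would both miss.

My first thought is inconsistent reading, since lobule boundaries take judgment. But that affects both measures, and a trained reader's error in measuring a chosen lobule should be small beside the differences between lobules. It would have to rival the variation between patients to hide an association, which I doubt.

Going back one step, I reach the choice of lobule. The count draws on the whole section, whereas the span rests on one structure. Lobules within a breast can differ severalfold in size, and the blade cuts each at an arbitrary level and angle. One profile is therefore a poor estimate of a woman's typical span, even if remeasuring it gives perfect agreement. Picking a representative-looking lobule might help a little, but the eye may also favour large or tidy ones. This sampling error is built into the design.

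How much would it matter? An observed correlation shrinks by about the square root of the measure's reliability. If I take rough, illustrative reliabilities of 0.7 for the whole-section count and 0.3 for a single span, a true correlation of 0.30 becomes about 0.25 for abundance and 0.16 for span. With 234 patients, each estimate has a standard error near 0.065, so span could easily miss significance while abundance reaches it. Chance could reverse the order, but adding patients would not remove the bias.

I therefore expect the span correlation to come out closer to zero than the abundance correlation, despite equal true associations, and I wouldn't read that gap as biology. I would measure about ten systematically sampled lobules per scan, or all of them where there are fewer, average their spans, and use the within-patient spread to estimate the remaining attenuation.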